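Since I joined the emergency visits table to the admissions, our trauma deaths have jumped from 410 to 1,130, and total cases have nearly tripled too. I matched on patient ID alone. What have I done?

You've almost certainly made a one-to-many or many-to-many join. Matching on patient ID alone pairs each admission with every emergency visit that patient ever had, so someone with three visits who died is counted as three deaths. To confirm, count distinct admission IDs among the deaths in the joined table. You should get 410, or slightly fewer if an inner join dropped direct admissions.

Go back to the original admissions table and rebuild it:

- If the tables share an encounter ID, or the emergency record carries an admission number, join on that.
- Otherwise, match on patient ID and hospital, requiring admission on the day of emergency departure or the next day. If several visits qualify, keep the last one before admission.
- If you only need something like the number of previous visits, summarize to one row per admission before joining.

Use a left join from admissions so that patients without an emergency visit stay in. Afterwards, the row count should equal the original and deaths should be exactly 410. Any remaining excess suggests duplicate emergency records or tied times.

Don't just drop duplicates from the current result, because that can keep the wrong visit's details. Rerun any rates too, since frequent attenders were overweighted. In future, validate="one_to_one" in pandas or relationship = "one-to-one" in dplyr will catch this for you.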